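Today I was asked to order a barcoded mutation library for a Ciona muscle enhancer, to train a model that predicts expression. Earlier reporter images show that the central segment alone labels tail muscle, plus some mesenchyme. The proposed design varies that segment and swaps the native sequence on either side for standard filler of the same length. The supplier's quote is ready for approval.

I should test the unmutated center between those fillers before ordering. Working alone doesn't guarantee that it works between replaced flanks, and the mesenchyme signal suggests trimming already changed its regulation. A silent backbone would leave the model learning mostly noise.

I can't predict that risk, so I'll compare left, right and double replacements with matching deletions and the intact enhancer, scoring muscle and mesenchyme separately. I'll check silence using another filler and independent, marker-positive batches. Unless replacement preserves strength and specificity, the library keeps its native flanks.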